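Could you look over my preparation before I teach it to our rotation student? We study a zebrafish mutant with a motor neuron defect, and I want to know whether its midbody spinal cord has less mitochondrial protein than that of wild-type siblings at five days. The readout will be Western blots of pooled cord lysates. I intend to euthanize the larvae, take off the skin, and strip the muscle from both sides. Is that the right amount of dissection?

Yes, it is. The occasion for stopping at the skin is calcium dye labeling. At your larvae's age, leaving AM ester dye on the bare midbody muscle for an hour loads most local motor neurons, so nobody needs to uncover the nerves for that. Your readout is a lysate, however, and a blot cannot tell which tissue a protein came from. Muscle is far bulkier than the cord and has plenty of mitochondria, so uneven carryover could create a difference or conceal one.

Have the student work in cold saline, remove the muscle from both flanks, and lift out the same stretch of cord each time. Examine each piece under the microscope and tease off remaining fibers before transferring it to lysis buffer with protease inhibitors. Alternate between genotypes so that improving skill does not favor one group, and collect several independent pools of each. Normalize to total protein, and probe for skeletal muscle myosin to reveal contamination.

Go ahead and teach the full dissection.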